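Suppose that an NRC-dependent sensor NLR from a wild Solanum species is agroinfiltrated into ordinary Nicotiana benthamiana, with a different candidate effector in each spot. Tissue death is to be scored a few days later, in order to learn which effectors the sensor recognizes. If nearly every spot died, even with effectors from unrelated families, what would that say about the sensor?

It would not yet show any recognition. A spot dies when the sensor activates an NRC helper, and the leaf supplies its own helpers everywhere. Some transferred sensors, including S. americanum Rpi-amr5 and Rpc2, activate them without an effector. Every spot then dies, whatever else it contains.

It follows that you must remove the effector and then the helpers. Infiltrate the sensor alone, beside empty vector, into wild-type and nrc2/3/4 leaves at several densities. Death only in wild type implicates the resident helpers. Death in both means that replacing those three will not cure it.

A useful assay therefore needs a helper that stays quiet until an effector arrives. For Rpi-amr5 and Rpc2, co-delivering sensor, effector and S. americanum NRC2 into the knockout achieves this. For another sensor, donor NRC2 is only the first candidate, so check that it is quiet with your sensor and supports a known sensor and effector pair.

Since a helper could pass both checks yet fail with your sensor, negatives remain inconclusive. If the knockout abolishes the death, rescreen there with a checked helper and pursue the effector-dependent hits.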